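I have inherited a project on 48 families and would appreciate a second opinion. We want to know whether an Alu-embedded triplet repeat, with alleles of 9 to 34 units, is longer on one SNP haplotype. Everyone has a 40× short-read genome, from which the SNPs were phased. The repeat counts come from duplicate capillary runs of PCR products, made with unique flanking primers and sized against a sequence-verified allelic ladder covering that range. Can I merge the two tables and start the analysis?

You can. The thing to establish at a locus like this is where the lengths came from. When they are called from short-read genomes, longer normal alleles are often missized or lost, probably because so few reads cross the repeat and anchor in the Alu. In that case I would ask for deep long-read amplicons from every participant.

Your lengths were measured on whole PCR products against a verified ladder, so they never depended on spanning reads. The genomes supplied only the SNP haplotypes, which they do well.

Join the tables by sample identifier and do the ordinary checks that duplicates agree and alleles segregate properly. Review the traces for any inconsistency, remembering that PCR produces stutter and that the longer allele may give a smaller peak. Use transmission within each family to place each repeat allele on its haplotype, leaving ambiguous cases unassigned. Then compare lengths using founder chromosomes, so that an inherited copy is not counted twice. You do not need any further sequencing for this question.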